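Anyone tracking radiolabelled cells by PET would assume that radioactivity marks cells. Yet the metal label escapes from dying cells and accumulates in bone, exaggerating how many have settled there.

Likewise, the surface protein CD3 normally identifies T cells, but natural killer cells take it from activated T cells in shared cultures and are misclassified. A label can remain detectable after leaving the cell it is supposed to identify.

**Exercise**

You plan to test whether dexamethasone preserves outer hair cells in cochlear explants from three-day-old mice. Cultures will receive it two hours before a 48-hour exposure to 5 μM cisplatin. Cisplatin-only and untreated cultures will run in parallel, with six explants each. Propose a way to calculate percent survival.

**Solution**

The convenient label is the phalloidin-stained hair bundle. It corresponds to the metal or CD3, except that it stays in place while the cell is lost. Counting it would therefore overstate survival.

After this cisplatin exposure, around 7% of hair cells are decapitated, retaining a bundle but no body. (For gentamicin, at around 2%, bundle counts are adequate.) Counterstain bodies for myosin VIIa, search the planes below every bundle, and count only connected pairs. Survival is 100 × mean treated intact count / mean untreated intact count. If 7% of treated bundles and no control bundles lacked bodies, an apparent 60% would become 56%. Measure that fraction in each group instead of assuming it.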